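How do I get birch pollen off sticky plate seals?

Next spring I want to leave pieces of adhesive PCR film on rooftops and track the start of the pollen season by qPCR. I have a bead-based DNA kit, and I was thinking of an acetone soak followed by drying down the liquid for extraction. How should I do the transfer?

You could end up calling pollen-laden days pollen-free. With fungal spores on PCR film, limited data show that this soak can wipe out the signal, whereas beating the film can roughly equal film-free recovery. For pollen, treat the loss as a risk and try direct beating first.

Fold the film loosely into the bead tube, add lysis solution, beat and purify. Some adhesives fail, and looking intact proves nothing, so first compare pollen-spiked film with equal film-free doses. Deploy once recovery is within about twofold at realistic loads.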